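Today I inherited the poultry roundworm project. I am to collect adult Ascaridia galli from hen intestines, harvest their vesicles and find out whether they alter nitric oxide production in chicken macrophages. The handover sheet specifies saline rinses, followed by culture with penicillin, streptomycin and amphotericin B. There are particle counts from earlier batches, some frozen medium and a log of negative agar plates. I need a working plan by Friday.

What worries me most is that nobody has looked for mycoplasma. It could arrive with the worms and withstand all three drugs without showing on agar. Having no lipopolysaccharide, it would also pass an endotoxin test. I cannot count on filtration, columns or ultracentrifugation to remove it, so I might count bacteria and credit their TLR2 stimulation to the worm. I will label the old batches as status unknown and run PCR on the frozen medium.

For new worms, the essential addition is ciprofloxacin. My wash will be 0.9% saline at 37 °C with ciprofloxacin at 10 µg/mL, penicillin at 200 U/mL, streptomycin at 200 µg/mL and amphotericin B at 1.25 µg/mL. The worms get four quarter-hour baths and three hour-long baths, each fresh. They then go into serum-free RPMI with every concentration halved, and all four drugs go back in at each daily change.

Equally important, every day's collection gets its own mycoplasma PCR and agar plate. Failing either keeps it out of the pool.

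These doses rest on limited experience with Ascaris suum, and I do not know how they affect vesicles. Before adopting them for Ascaridia, I will split a batch, omit ciprofloxacin from one half, and compare mycoplasma, motility and vesicle activity. Nor can I assume my worms will last the roughly three days that Ascaris does. I will inspect them daily, set the endpoint before they decline, and check that separate days behave alike before combining them.

Our usual isolation method can stay, with counts recorded as particles. I will measure endotoxin in the finished preparation and calculate exposure as stock concentration times added volume divided by total well volume. Finally, each macrophage plate needs wells with vesicles alone, a vesicle-depleted fraction and worm-free medium taken through the whole procedure.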